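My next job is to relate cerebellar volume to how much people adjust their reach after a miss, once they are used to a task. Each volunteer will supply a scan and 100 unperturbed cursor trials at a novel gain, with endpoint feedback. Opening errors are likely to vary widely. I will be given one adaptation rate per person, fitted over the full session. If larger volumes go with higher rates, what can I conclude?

I could not yet link volume to steady adjustment. Rates in this task are lower early, probably reflecting learning of the mapping, so the correlation could merely track who started closest. I need the raw signed errors. I will set a conservative cutoff beyond everyone's initial decline, regress e[t+1] − e[t] on e[t] in the remaining trials, and take minus the slope. Even that is only an index, since independent noise gives about one. I will redo the correlation with these late rates and claim an association only if it holds there.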